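In a well of electroporated mast cells, perhaps half carry the new plasmid, but all release enzyme into the same medium. The introduced gene's influence on secretion is therefore watered down. One day of antibiotic selection removes most of the bystanders and can bring the effect into view.

Tracing has gaps too. A small injection meant to label mouse cortical neurons that project to lower brain regions passes over the oldest cohort. Classifying all unlabelled cells as another type can then invert the apparent order of birth. Both errors come from treating partial reach as complete.

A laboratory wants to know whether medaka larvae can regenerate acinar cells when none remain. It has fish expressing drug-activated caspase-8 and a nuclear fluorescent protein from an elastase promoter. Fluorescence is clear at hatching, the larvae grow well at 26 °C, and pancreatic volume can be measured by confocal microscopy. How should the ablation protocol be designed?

Acinar cells without the caspase would add to the measured volume just as plasmid-free cells add to secretion. As in tracing, the omissions may follow birth date, though here the youngest cells are at risk of being missed. Their expansion would pass for regeneration from another source. Since they should eventually express the transgene, the promising remedy is to wait.

In zebrafish, acinar tissue glows strongly while still proliferating fast at 5–7 days post fertilization, and ablation then leaves about 6%, probably through such late expression. Treatment at 7–9 days removes virtually everything and exposes a delayed recovery, apparently from progenitors. Medaka need their own calendar. Give untreated larvae 48-hour EdU pulses at successive ages, look for a fall in proliferation, and pilot ablation before and after it. Adopt a window only if acinar nuclei, particularly EdU-positive ones, are nearly absent two to four days after washout.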